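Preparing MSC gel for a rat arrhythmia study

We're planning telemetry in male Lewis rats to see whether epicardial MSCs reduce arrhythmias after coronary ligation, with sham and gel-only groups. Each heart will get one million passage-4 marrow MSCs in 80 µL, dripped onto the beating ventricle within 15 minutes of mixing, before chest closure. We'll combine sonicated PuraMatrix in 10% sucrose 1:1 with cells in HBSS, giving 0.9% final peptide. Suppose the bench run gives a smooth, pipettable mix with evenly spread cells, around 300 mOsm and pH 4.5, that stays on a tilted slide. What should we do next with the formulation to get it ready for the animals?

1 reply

The number that invites tinkering is pH 4.5, so consider what correcting it would do. PuraMatrix is workable because it is acidic, and salt plus neutralisation drives its assembly. Your HBSS has already started that process, as the tilted slide shows. Taking it to 7.4 in the tube risks a gel that breaks into lumps during pipetting, spreads cells unevenly and slides off the ventricle. Osmolality gives you no reason to change anything at 300 mOsm.

Could the acid itself provoke arrhythmias? It could briefly irritate the epicardium, but 80 µL of roughly 5 mM peptide carries only around a micromole of titratable acid. Spread thinly over wet tissue containing bicarbonate, that should neutralise within minutes. Your gel-only animals also receive the acid and the coating. Their mix may be slightly more acidic without cells to buffer it, but a few microlitres of cells are unlikely to create a difference that persists through telemetry.

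Retention on a beating heart is more demanding than retention on glass. Still, contact with tissue fluid should set the material further, and 0.9% is already a substantial concentration. More peptide would add acid and make delivery harder, with nothing in your bench result to suggest you need it.

That leaves the cells' time in the tube, where nothing neutralises the mixture. Fifteen minutes at pH 4.5 could injure MSCs, and an even suspension says nothing about survival. Only the treatment group would carry dying cells, so the gel-only control cannot protect you against mistaking a damaged dose for an ineffective therapy.

I would keep the recipe and mix each dose only once the heart is exposed. Before booking animals, hold one batch for the full 15 minutes, dispense it through the surgical tip into culture medium, and compare next-day live/dead staining with a portion dispensed immediately. Proceed if survival is high in both, and shorten the permitted hold if it drops. I'm fairly confident that prompt delivery will make reformulation unnecessary.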